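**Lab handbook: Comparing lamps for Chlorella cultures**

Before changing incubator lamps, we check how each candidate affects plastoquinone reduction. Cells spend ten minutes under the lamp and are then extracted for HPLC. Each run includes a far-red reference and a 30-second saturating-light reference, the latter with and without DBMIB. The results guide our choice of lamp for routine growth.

1. Split each extract and reduce half with 5 mM NaBH₄. Report F = untreated/treated plastoquinol signal first, because this fraction of total plastoquinone needs neither reference.
2. Add the index 100 × (F − F_far-red)/(F_saturating − F_far-red), leaving it uncapped. Even DBMIB-confirmed references can be exceeded: in Chlamydomonas, brief saturation reduces about half the total, but minutes of moderate light can reduce two-thirds, probably through exchange with stored plastoquinone.
3. Run a time course, because Chlorella may behave differently. Read values reliably above 100% as reduction beyond the calibrated pool.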